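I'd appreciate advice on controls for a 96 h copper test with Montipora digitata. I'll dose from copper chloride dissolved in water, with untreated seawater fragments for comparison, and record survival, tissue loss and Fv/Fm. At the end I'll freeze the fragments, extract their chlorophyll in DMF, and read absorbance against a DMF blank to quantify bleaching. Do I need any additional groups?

Your groups are sufficient. DMF needs extra attention when it carries a chemical to living coral, because it makes at least one *M. digitata* clone eject mesenterial filaments while the standard endpoints look normal. Your fragments meet it only after freezing, and the copper arrives in water, so no live animal is exposed to an organic solvent. There is no reason to add a DMF group or score ejection, which does not track copper exposure anyway. Proceed with your seawater controls and ordinary reagent blank.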